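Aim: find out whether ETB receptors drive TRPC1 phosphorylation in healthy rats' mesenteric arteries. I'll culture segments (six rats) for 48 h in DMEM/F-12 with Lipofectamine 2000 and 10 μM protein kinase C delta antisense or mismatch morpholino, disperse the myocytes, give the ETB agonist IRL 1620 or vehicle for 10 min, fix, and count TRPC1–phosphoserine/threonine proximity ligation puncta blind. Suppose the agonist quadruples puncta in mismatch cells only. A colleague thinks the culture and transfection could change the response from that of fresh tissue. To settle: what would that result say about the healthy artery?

I'll start with what antisense knockdown takes for granted. It is most at home in cultured cells, whose phenotype stays roughly constant during the days needed for a protein to turn over. Here I need an excised artery to keep its original endothelin receptors for 48 hours, and rat mesenteric artery doesn't. When fresh, its ETB receptors are mainly endothelial, while the muscle responds chiefly through ETA and contracts little to ETB agonists. Within a day or two of organ culture, even without serum, the muscle upregulates ETB and becomes strongly responsive.

Could that be large enough to matter? It would have to supply most of the fourfold response, and a change from a barely responsive cell to a strongly responsive one could supply all of it. The mismatch cells can't reveal this because they were cultured too. Lipofectamine or oligomer stress might shift phosphorylation as well, but I expect that to be minor beside the induction of the very receptor being tested.

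I also wonder whether the puncta really represent phosphorylated TRPC1, since a phosphorylated neighbour within a few tens of nanometres would also give a signal. That limits the molecular claim, and would need checking by immunoprecipitation under denaturing conditions.

So I think the colleague is right. Given confirmed knockdown, the result would show that IRL 1620 increases phosphorylation on or near TRPC1, through PKC delta, in myocytes from cultured arteries. It would not establish that pathway in healthy arteries, where I expect little or no myocyte response. I would disperse cells from the same rats on the day of dissection and compare them with 48-hour untransfected segments, testing IRL 1620 with and without BQ-788 and measuring myocyte ETB expression. Phorbol ester would serve as a positive control. Only a BQ-788-sensitive rise in the fresh cells would support the claim about healthy tissue.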